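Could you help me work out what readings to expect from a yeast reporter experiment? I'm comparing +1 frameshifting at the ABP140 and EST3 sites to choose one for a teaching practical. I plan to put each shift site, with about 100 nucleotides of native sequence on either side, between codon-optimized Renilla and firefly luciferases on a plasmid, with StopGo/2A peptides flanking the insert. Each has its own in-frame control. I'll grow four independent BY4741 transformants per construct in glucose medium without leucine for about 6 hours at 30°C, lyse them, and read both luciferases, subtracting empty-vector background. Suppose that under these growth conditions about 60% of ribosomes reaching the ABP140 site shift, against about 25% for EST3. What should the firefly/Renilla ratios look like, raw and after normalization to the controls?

I start with what each enzyme counts. Every ribosome reaching the insert has made Renilla, while only those that shift go on to make firefly. The raw ratio is therefore the shifting fraction multiplied by a factor covering enzyme brightness, stability, 2A performance and instrument settings. The in-frame control measures that factor, provided its slippery sequence is disabled in the usual way.

What else differs between test and control? The test has an early stop, so nonsense-mediated decay may lower its mRNA level, perhaps more for EST3, where more ribosomes terminate. But both enzymes come from the same transcript, so this cancels within each ratio. It would matter only if firefly approached background, which is unlikely at these efficiencies.

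The proteins differ too, because shifted and unshifted ribosomes make different insert peptides. That could alter luciferase activity in a direct fusion, but the flanking 2A peptides release essentially the same enzymes from every construct. Incomplete separation could leave a modest bias, though hardly enough to erase a 2.4-fold difference.

I also wonder whether a 200-nucleotide fragment reproduces the native message, with its distant sequences and different ribosome loading. These sites depend mainly on the shift heptamer, tRNA availability and nearby sequence, all of which are retained. Context might move the exact percentages, but it is unlikely to reverse the ranking, and the practical only needs the reporter's behaviour.

I would expect normalized values of about 0.60 for ABP140 and 0.25 for EST3. Raw ratios can't be predicted absolutely, but each should be that fraction of its own control. If both controls read 2.0, for example, the tests would read about 1.2 and 0.5. Both should be easy to measure, and I would choose ABP140 for its stronger firefly signal.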